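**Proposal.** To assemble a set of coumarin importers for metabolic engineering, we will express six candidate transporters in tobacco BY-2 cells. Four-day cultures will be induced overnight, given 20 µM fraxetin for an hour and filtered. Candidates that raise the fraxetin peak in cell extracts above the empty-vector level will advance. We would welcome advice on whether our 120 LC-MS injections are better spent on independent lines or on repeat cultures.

**Review.** The allocation depends on what each injection counts, and here one chemical form stands for everything a living cell has taken in. A selective assay reports material as absent once it changes into something the assay doesn't recognise. Fly geneticists meet this in hybrid ovaries, where an antibody to one parent species' marker protein makes germ cells bearing only the other's version seem to be missing.

Your unseen versions are fraxetin glycosides. BY-2 cells can convert over half this dose within the hour, and they store the products. An exporter can deplete that store while raising free fraxetin, for reasons still unproven, so your screen could advance it as an importer. Independent lines would repeat the error.

Please budget first for parent plus conjugates in both cells and medium. Use a few injections on fed and unfed controls to find the glycosides, and calibrate them against fraxin. Convert to moles per incubation, divide the cell total by the combined total, and check recovery against the dose. Advance candidates that retain more than the control. Seven constructs, with three lines, two cultures and two fractions each, need 84 injections, leaving 36 for profiling, standards and blanks.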